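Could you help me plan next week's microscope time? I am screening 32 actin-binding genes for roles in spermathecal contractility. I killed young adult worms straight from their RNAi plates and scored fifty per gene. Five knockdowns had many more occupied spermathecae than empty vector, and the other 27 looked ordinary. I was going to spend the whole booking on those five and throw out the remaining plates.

Keep those plates, and give part of the booking to the 27. Your five have already earned follow-up, but an ordinary count can conceal a knockdown that fails most transits once immobilized. Crawling may help clear embryos, though that is unproven.

Begin with paralogs and partners of your hits. Hold live young adults on agarose pads with beads, film first ovulations at one frame per second, and compare failures with vector worms mounted identically. Start with five animals each, extending to at least ten after anything abnormal. List whatever you cannot film as unresolved.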